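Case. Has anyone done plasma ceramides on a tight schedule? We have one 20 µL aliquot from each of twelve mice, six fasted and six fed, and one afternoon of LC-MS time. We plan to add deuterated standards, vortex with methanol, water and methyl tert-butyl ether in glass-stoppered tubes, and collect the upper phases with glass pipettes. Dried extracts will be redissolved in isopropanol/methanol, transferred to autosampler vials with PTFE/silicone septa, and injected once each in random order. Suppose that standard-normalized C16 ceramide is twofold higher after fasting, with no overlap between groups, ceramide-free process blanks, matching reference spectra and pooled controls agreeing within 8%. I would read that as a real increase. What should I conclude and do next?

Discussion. The question is whether anything between the plasma and the detector could create a twofold difference that tracks feeding.

The deuterated standards go in first, so once methanol has disrupted the lipoproteins, they share subsequent losses with the native ceramide. In this extraction the ether layer really is on top, and ceramides partition into it while salts and precipitated protein stay below. Uneven pipetting or incomplete recovery would change both signals together and leave their ratio intact.

Triglycerides and phospholipids come along too, and these can differ between fed and fasted mice. They could affect redissolution or suppress ionization unequally between groups. However, isopropanol/methanol is a good solvent for ceramides, and a matching deuterated standard elutes essentially with its analyte, so I would not expect a residual bias anywhere near twofold.

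In the vial, the extract might pick up siloxanes from a punctured septum. Each sample is injected only once, though, and such contamination has no reason to follow diet. Your ceramide-free blanks also argue against background from solvents or glassware. At the source, more complex sphingolipids can fragment into ceramide-like ions, but they ordinarily separate from ceramide on the column, and the reference spectra support your assignment.

That leaves drift and chance. Random order keeps drift from lining up with treatment, and pooled controls agreeing within 8% put analytical scatter far below the effect. Complete separation of six mice from six gives an exact two-sided rank-test probability of about 0.002. Repeat injections would add little, since the mice are the replicates. Fasted animals can also lose some plasma water, but nowhere near enough to double a concentration.

I would read it as you do, with high confidence: plasma C16 ceramide is about twice as high after fasting under your conditions. The measurement does not say whether production rose or clearance fell, and your claim does not need it to. Run the afternoon as planned, and if those are the results, report all twelve values with the fold change and its confidence interval.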